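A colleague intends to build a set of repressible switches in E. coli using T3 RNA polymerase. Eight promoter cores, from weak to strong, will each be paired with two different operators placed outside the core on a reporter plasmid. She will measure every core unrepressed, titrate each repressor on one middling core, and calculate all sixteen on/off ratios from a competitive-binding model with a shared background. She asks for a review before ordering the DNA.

The plan is economical, but the model needs changing. Competitive binding sends every fully repressed promoter to the same background. T7 promoters in E. coli instead stop at a floor that depends on the operator and grows with drive, so that model overestimates repression. A term for this leak improves T3 fits too, although transfer between T3 cores has not been established.

She should fit

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A.

G is steady-state output, T and R are polymerase and repressor levels, and K_A is the core's activation constant. The leak, δx, stays outside the fraction so that repressor cannot remove it.

1. Calibrate T and R by replacing each gene with a reporter.
2. Titrate T3 polymerase without repressor to obtain amplitude α, background β and exponent m. Leave m free, and borrow no T7 values. Obtain each remaining K_A from unrepressed output at subsaturating polymerase.
3. Reject any operator that drives expression by itself. Also read all sixteen assembled promoters without polymerase, because joining a core to an operator sometimes creates host-driven activity. Adding that activity to the construct's β is a workable correction.
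4. Titrate each repressor at fixed drive, and fit K_R, n and δ for each operator arrangement. Check that repressor expression is still rising where output flattens, since inducer saturation can produce a false floor.
5. Compare the plateau with the no-polymerase reading. If they coincide, δ can be dropped at that drive only. If the plateau is higher, keep δ.
6. Predict the floor for a core very different from the fitted one, measure it, and compare on a log scale. Inspect the floor itself, because a good average over the curve can conceal a poor off state.

I recommend ordering the DNA with these changes. She should calculate the remaining ratios if the test floor matches, and measure each switch if it does not.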